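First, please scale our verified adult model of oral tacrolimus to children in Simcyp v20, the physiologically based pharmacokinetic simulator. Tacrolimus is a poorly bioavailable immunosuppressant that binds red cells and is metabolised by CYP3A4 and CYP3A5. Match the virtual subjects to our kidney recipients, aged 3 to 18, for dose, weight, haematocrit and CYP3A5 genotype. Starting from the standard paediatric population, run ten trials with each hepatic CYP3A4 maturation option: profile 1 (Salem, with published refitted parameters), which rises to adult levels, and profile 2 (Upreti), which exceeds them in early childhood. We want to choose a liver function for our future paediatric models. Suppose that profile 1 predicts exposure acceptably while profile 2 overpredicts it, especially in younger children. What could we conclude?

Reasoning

The direction of the error puzzles me. Profile 2 gives young children more hepatic CYP3A4 than profile 1, which should clear tacrolimus faster and lower exposure. Here it gives higher exposure, especially at the ages where its extra enzyme should matter most.

Could red cell binding reverse that? In a well-stirred liver model, oral exposure is the dose multiplied by the fractions absorbed and escaping the gut wall, divided by the unbound fraction in blood times hepatic intrinsic clearance. Binding shifts exposure, but haematocrit is matched in both runs, and more enzyme still means less drug. CYP3A5 genotype is matched too, and its contribution would dilute the difference without changing its sign. Sampling noise across ten trials is also unlikely to produce a systematic reversal that tracks age.

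That leaves the assumption that the runs differ only in the liver, and in the intended way. Tacrolimus loses much of its dose to intestinal CYP3A, so even a modest accompanying change in the gut would matter. If gut extraction fell from 80% to 60%, the fraction escaping would double, outweighing a 50% rise in hepatic intrinsic clearance. If selecting a profile also changes intestinal maturation or a linked enzyme abundance, younger children could show just this pattern. Alternatively, the refitted parameters may not be generating the intended curve. I cannot establish either from exposure alone, and profile 1 could be fitting because gut and liver errors cancel.

This result would not justify choosing profile 1 as the better liver function. I am confident that greater hepatic activity alone cannot explain it, and my leading suspicion, held less firmly, is an unintended difference in intestinal metabolism. I have not run the simulations here. Before choosing, export hepatic and intestinal CYP3A4 and CYP3A5 abundances and the fraction escaping the gut, by age, from both runs. Then repeat the comparison in identical virtual subjects, with the liver curves verified and the intestinal settings explicitly held the same.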